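A little pellet at the bottom of a tube can tell you that a sugar analysis has gone wrong. Certain coarse cellulose powders don't fully dissolve after the customary hour of swelling in sulfuric acid, probably because it seeps into them slowly. Their glucose content then reads low.

Now picture bacteria shedding a peptide into a reactor. Acidify and clarify the liquid, and chromatography may find almost none, although a detergent-treated sample shows plenty on a gel. The peptide is probably wrapped in membrane. Both methods seem to count only what the acid can get at.

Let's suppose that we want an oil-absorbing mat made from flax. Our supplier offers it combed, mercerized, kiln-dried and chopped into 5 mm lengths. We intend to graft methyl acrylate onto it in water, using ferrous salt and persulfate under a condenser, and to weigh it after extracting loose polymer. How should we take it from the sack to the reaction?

Notice that we, too, are asking a solution to work throughout a tightly packed material. Whatever stays sealed off contributes nothing. Our grafting sites are the hidden glucose or peptide, our reagents are the acid, and the wrapping would be fiber walls tightened by drying. We'd get a small mass gain and call flax a poor substrate.

For flax, that's only a suspicion. But dried, mercerized citrus cellulose hardly grafts until it's reswollen, and since we want our fibers whole, water is a better opener than strong acid. So stir 0.5 g portions in 100 mL for 24 hours at room temperature. Graft them in that water beside unsoaked replicates, with equimolar iron and persulfate, 0.24 mol/L monomer, and two hours at 55–65 °C. If access is limiting, the soaked portions should gain more, and you should prolong the soak until they stop improving. If both stay low, check temperature, persulfate and time before you reach for nitrogen.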